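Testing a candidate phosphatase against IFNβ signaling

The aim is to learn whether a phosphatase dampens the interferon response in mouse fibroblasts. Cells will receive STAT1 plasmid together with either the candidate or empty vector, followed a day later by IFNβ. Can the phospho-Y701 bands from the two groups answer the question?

Preferably, omit the STAT1 plasmid and blot endogenous phospho-Y701 and total STAT1. Transfected STAT1 can be phosphorylated without interferon or IFNAR1, which can obscure inhibition. This isn't universal, and so far rests on unquantified blots from one mouse fibroblast setting. If cotransfection is essential, first test STAT1 without the phosphatase, with and without one hour of IFNβ. Reducing the plasmid may or may not lower a high baseline, so retest afterward. Proceed only with low resting signal and clear induction. Otherwise, judge the phosphatase by endogenous STAT1.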